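A gel cleavage assay measures how much of a fluorescent RNA probe has been cut. Intact probe is quenched in solution, so analysts scale up its band. In the gel, much of the quenching can vanish, probably through chemical change to the quencher, and the borrowed correction understates cleavage.

Laser settings can be misjudged in a comparable way. Figures for purified StayGold monomers imply that they need less illumination than mNeonGreen. That advantage disappears in early zebrafish embryos, for no established reason, leaving images underexposed. In both examples, a relationship belonging to one setting is treated as universal.

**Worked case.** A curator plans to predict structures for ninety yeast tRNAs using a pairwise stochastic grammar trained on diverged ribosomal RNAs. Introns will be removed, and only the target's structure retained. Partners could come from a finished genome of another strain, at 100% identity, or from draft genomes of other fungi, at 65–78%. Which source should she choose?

One source departs from the calibration material in a property that enters directly into the score. Under those conditions, a model goes on applying a relationship that may no longer hold. Here conservation takes the place of brightness, and identical partners are the unfamiliar gel or embryo. The grammar apparently associates conservation with pairing, so complete identity would put false pairs into the catalogue.

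Unlike brightness, this error has no established correction factor, so the remedy is to change the input. Relative to single-sequence folding, identical tRNA partners give no extra sensitivity and cost about ten points of positive predictive value (correct pairs divided by predicted pairs). Partners of 55–80% identity improve both by roughly twenty points. The curator should choose the other fungi and, because these sizes describe one model, confirm both scores on known structures.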